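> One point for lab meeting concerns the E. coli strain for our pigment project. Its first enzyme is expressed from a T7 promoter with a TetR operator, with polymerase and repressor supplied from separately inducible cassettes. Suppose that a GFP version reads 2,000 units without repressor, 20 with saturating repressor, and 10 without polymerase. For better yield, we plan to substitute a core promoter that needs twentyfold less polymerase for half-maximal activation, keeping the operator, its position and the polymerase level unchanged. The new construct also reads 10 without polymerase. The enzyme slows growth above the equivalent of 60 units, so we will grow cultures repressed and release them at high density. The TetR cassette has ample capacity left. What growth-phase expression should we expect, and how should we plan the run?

Subtracting the 10 units seen without polymerase leaves 1,990 unrepressed and 10 repressed, which is about 200-fold repression. It is tempting to carry that ratio over and assume that spare TetR will cover any extra leak. But the core promoter is also the polymerase's binding site, so improving it should help the polymerase work against the repressor too.

If TetR makes polymerase binding less favourable, the repressed promoter is far from saturation, and its output should follow polymerase level divided by the half-maximal requirement. Cutting that requirement twentyfold turns 10 units into nearly 200, plus background. This holds even if the unrepressed promoter is already close to its ceiling and gains little yield.

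Could I escape that because the new construct still reads 10 without polymerase? No, that only tells me that background and host transcription have not changed. Could TetR instead block a step after binding? Then leak would rise in proportion to unrepressed output, and it might stay low if the old promoter was nearly saturated. That is possible, but nothing here establishes it, and I would not stake the run on it.

The spare TetR capacity looks like the remedy, since more repressor would win a simple competition. However, the 20 units were measured with saturating repressor. Taking that as a real plateau, the remaining transcription occurs despite an occupied operator, and extra TetR cannot fill it further.

Polymerase is the control I still have, because it is separately inducible. Staying below 60 means keeping its contribution under 50 units, which requires less than about a quarter of the present level. Leaving it uninduced should manage that unless its own cassette is quite leaky.

I expect roughly 200 units under the original scheme, and I am fairly confident it would slow growth, though less sure of the exact figure. I will propose growing with TetR on and polymerase uninduced, after confirming that the new GFP construct reads below 60 in that state. At high density, we induce polymerase to the planned level and release TetR.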